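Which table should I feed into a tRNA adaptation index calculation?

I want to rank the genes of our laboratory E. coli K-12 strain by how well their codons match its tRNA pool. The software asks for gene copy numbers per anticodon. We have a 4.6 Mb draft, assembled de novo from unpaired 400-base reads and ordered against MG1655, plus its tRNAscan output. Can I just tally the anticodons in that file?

Use MG1655's copy numbers instead. A draft like yours typically lacks about half the tRNA genes, even at high coverage. Long tandem arrays break contigs and tend to disappear whole, along with most tRNAs in rRNA operons. Some multicopy anticodons can therefore score zero, distorting your ranking in a way that rescaling cannot fix.

Align the draft to MG1655 and treat tRNAs missing at repeat breaks as presumably present. Adjust the reference table only for changes supported by reads. Measuring your strain's own array copy numbers calls for reads that span them.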